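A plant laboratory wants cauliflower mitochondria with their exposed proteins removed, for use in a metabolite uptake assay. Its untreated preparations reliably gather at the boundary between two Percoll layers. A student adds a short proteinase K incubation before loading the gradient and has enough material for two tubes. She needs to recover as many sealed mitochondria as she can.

Question 1. What is the most important step in setting up her tubes?

She should add a denser isotonic layer underneath, such as 50% Percoll if her existing layers are well below that, and run treated and untreated samples in parallel. She should then collect both boundaries separately. Digested mitochondria may sink past their familiar position, and the extra layer is there to catch them.

Question 2. Why might removing a little protein make them sink?

Proteins probably fasten light membrane debris to the mitochondria, like corks on a net. Cutting those connections leaves a denser particle, even though little mass is digested. This is the proposed, untested explanation for Acanthamoeba mitochondria dropping from 25%/35% to 35%/50%. Cauliflower may behave differently, which her two tubes will reveal.

Question 3. Would a deeper band be too damaged for uptake assays?

It need not be, because mitochondria can shift with both membranes sealed. She should check protection of an intermembrane-space protein or examine electron micrographs, and judge purity separately with mitochondrial and contaminant markers.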